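A few drops of water in methanol can cost a lipid chemist much of the ceramide signal. When hexane is added to draw off fat, ceramides partly follow it, probably because wetter methanol dissolves them poorly. Phospholipids stay behind. So a purification can alter proportions, and alter them differently under different conditions.

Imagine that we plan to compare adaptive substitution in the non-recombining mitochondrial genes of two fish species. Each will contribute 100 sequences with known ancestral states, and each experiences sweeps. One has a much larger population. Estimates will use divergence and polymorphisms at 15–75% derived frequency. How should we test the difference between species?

Before any test, notice that both samples are filtered, and an identical filter can take unequal tolls. Our hexane is the class above 75%, and our ceramide is its evidence that sweeps fix mildly deleterious mutations in linked DNA. Discarding it tends to inflate adaptation. Population size affects which mutations behave as mildly deleterious, so unequal inflation could pass for a species difference.

Chemists can add a standard to correct their losses, but we must diagnose each species. If the non-synonymous/synonymous ratio falls clearly from below 15% to 15–75%, hitchhiking is likely, so admit all unfixed variants from 15% up. If clonal interference dominates, with a flat ratio and surplus non-synonymous variants near fixation, retain 15–75%. Under background selection, both can underestimate heavily. Only then compare species, bootstrapping whole sequences and showing both windows.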